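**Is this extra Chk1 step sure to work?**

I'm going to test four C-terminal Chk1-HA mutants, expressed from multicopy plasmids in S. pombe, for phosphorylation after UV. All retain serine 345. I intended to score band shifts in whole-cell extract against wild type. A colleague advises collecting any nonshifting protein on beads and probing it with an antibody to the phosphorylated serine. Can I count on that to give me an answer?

**Best answer**

Yes, it works for finding phosphorylation that the direct blot misses. Without it, multicopy D469G looks negative after UV despite being phosphorylated, even while wild type shifts alongside. It won't make every mutant positive: D469A stays blank, and the retest has its own detection limit.

Prepare untreated and UV-treated (100 J/m²) samples of each nonshifter, wild type and S345A, lysing with phosphatase inhibitors. Plan your cultures around 10 mg of protein per sample. Rotate that with 100 µL of F7 anti-HA in 500 µL for an hour at 4°C, then for another hour with 50 µL of protein A beads. Wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer. Run two 55 µL portions on 8% gels, probing one for phospho-S345 and one for HA.

Count any reproducible UV-induced phospho-band absent from S345A, however faint. Repeat if recovery or controls fail. When a mutant remains blank with comparable HA recovery and a strong wild-type response, write "no detectable S345 phosphorylation."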